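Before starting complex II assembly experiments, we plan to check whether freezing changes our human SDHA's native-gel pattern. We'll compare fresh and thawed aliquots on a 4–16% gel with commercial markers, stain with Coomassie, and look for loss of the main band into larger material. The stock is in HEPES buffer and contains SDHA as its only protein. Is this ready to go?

Reading SDHA bands by position does make me pause, because different assemblies can stop at one height and be taken for a single species. With its assembly factors present, free SDHA, SDHA–SDHAF2 and an SDHAF4 self-oligomer can all gather near 100 kDa, while SDHA bound to SDHAF4 can run near 150 kDa. Labs differ on that, so such mixtures need checking against purified standards.

That confusion requires partner proteins, however, and your tube has none. Nothing else is there to bind SDHA or contribute an overlapping ladder, and the fresh aliquot already shows where your starting material runs.

Go ahead as written. Load equal amounts in adjacent lanes, compare the main bands, and read any new slower bands or material in the well as SDHA that has self-associated or aggregated.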